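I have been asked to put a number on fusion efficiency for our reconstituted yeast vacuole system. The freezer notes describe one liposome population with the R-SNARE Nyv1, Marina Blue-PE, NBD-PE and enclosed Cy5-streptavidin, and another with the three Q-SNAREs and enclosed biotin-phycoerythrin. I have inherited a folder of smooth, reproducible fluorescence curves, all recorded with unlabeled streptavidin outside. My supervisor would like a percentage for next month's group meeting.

I notice that every curve has the dyes on the Nyv1 side. Their reproducibility cannot tell me whether I would get the same amplitude with the labels on the other partner, and neither can the external streptavidin.

Lipid signals can depend on labeling direction with vacuolar SNAREs. For contents, the evidence is narrower, covering one probe pair with neuronal SNAREs, so I must check that here myself.

I need four fresh batches. Two will repeat the inherited design. The others will be Q-SNARE liposomes with both dyes and Cy5-streptavidin, and Nyv1 liposomes with biotin-phycoerythrin. I will confirm that counterparts have similar sizes, protein incorporation, lipid concentrations and spectra before and after detergent. Otherwise I could blame labeling for a poor reconstitution.

Then I will run both pairings together for each condition and repeat from independent preparations. If they differ by more than those preparations do, my supervisor gets both sets of curves and no percentage. Averaging would hide the problem, and there is no correction factor to borrow. If they agree and contents mix, I will calibrate both readouts and estimate the efficiency.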